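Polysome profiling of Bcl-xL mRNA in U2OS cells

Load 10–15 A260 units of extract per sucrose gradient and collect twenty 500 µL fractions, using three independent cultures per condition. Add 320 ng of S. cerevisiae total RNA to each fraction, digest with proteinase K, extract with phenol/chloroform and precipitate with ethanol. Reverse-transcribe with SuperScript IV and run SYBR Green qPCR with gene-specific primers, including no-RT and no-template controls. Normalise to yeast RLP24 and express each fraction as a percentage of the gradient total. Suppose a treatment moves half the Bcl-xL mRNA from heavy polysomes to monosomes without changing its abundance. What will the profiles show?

Each fraction receives the same amount of yeast RNA before extraction, so the RLP24 signal reports how well that fraction was recovered and reverse-transcribed. Dividing by it corrects for tube-to-tube losses, and expressing the corrected values as percentages gives the distribution of Bcl-xL mRNA along the gradient.

The added RNA could interfere only if it used up a meaningful share of the reagents or bound the human primers. At roughly 40 µg per A260 unit, the load corresponds to a few hundred micrograms of RNA, averaging on the order of 20 µg per fraction. The 320 ng spike is only about 1–2% of that. Even in RNA-poor fractions, where its share is larger, it is well within the capacity of a reverse transcription reaction. Yeast has no Bcl-xL gene, and cDNA that is not amplified consumes essentially no primers or nucleotides during qPCR. The spike is also identical in both conditions, so it will not distort the comparison.

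Both profiles will sum to 100%, and because abundance is unchanged, their summed normalised signals should be similar for equivalent loads. The treated profile will lose about 50 percentage points from the heavy polysome fractions and gain the same amount around the 80S peak, with other regions little changed. For example, a control with 70% in heavy polysomes and 10% in monosomes would become about 20% and 60%, respectively.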